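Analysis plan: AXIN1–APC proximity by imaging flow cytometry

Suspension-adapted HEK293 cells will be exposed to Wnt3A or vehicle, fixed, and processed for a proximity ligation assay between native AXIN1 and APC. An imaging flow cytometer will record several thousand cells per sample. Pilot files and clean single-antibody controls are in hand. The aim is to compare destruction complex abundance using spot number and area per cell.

The panel will include directly conjugated anti-E1B-55k. This adenoviral product of HEK293 cells crowds native AXIN1, APC, DVL2 and tankyrase together, usually into one perinuclear aggregate spanning 1–4 µm. Proximity signal could therefore arise there despite clean controls and no overexpression, and recording more cells would not remove the bias.

Findings differ across labs and derivatives, so we will first count marker-positive bodies in this suspension line. Nearness to the nucleus will not suffice for classification.

An E1B-55k-negative line will set the mask threshold. Masks will be hole-filled and widened for resolution and registration error. Signal inside will be reported separately and excluded before dim spots are thresholded. Because cytometer images are two-dimensional and the masking is unbenchmarked, assignments will be checked with filled 3D confocal masks in at least 100 cells per condition. Outside spots will count only as candidates.

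The Wnt3A comparison will be repeated with control siRNA and two independent E1B-55k siRNAs, verified by immunoblot around 72 hours, and in unrelated WNT-responsive cells lacking E1B-55k, since masking cannot undo sequestration.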